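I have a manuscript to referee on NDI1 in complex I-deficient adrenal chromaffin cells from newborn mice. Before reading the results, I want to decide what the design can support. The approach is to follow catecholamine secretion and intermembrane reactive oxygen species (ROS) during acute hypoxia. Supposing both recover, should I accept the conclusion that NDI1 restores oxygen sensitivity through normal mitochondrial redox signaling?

Secretion would support restored sensitivity, but "normal" needs more. Mouse glomus cells given NDI1 pass both of these tests while their matrix ROS signal rises in hypoxia, where it ought to fall. Losing complex I leaves that fall intact, and NDI1 inverts it even on a wild-type background. Perhaps accumulating reduced ubiquinone stalls or reverses NDI1 so that it leaks ROS, or perhaps NDI1 makes other enzymes produce them.

Chromaffin cells need not follow suit, so I should ask for a measurement. The authors should put matrix-targeted roGFP in deficient and wild-type cells, both with and without NDI1, and leave out any GFP reporter. I want 400/484 nm excitation ratios spanning baseline, hypoxia and reoxygenation, with a final 0.1 mM hydrogen peroxide pulse to show that oxidation raises the ratio. Any direction that differs from unmodified wild type should be presented beside that group's intermembrane trace.

A match would let their readout stand, while a mismatch would mean reporting functional rescue with altered matrix redox signaling. I'll make this comparison a condition of keeping the word "normal."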